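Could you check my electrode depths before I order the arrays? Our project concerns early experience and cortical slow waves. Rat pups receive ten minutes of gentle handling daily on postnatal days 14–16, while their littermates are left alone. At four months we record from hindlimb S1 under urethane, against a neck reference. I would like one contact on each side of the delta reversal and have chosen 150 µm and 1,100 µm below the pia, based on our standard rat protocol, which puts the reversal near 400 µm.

Your depths are suitable. What matters is the age at recording, and your rats will be four months old by then.

I would advise differently if you were recording during the handling period. In two-week-old cortex, strong middle-layer sinks have yet to develop, leaving layer VI as the main source of the signal. Polarity then changes gradually around 750–900 µm, so a contact at 1,100 µm could pick up rather little. That immature stage will be long over in your animals.

Here is the plan.

1. Order the arrays as designed, and zero the insertion depth at the pia.
2. Keep the neck reference, since a nearby one would distort the depth profile.
3. Filter at 0.5–3 Hz and check that waves are positive at 150 µm when they are negative at 1,100 µm. Expect the crossover near 400 µm, in layers II–III, with the deep contact in or near the layer V maximum.
4. Mark the tracks and verify the positions in both groups, as you normally would.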